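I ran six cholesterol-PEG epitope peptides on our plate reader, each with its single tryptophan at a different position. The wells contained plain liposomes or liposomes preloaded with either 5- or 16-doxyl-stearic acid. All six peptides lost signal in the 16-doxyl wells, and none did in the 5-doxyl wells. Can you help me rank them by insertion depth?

These wells cannot rank depth. Buried tryptophans usually respond to both probes, while 16-doxyl can quench exposed ones, probably by snorkeling to the interface. Check probe incorporation, then plate an acrylamide series with and without liposomes. Fit unquenched over quenched intensity against concentration as I₀/I = 1 + Ksv[Q], and collect emission scans. A largely preserved Ksv and emission near 350 nm indicate exposure, whereas strong protection with a blue shift indicates burial. Before calling any exposed residue surface-bound, confirm that peptide's binding with di-8-ANEPPS, because free peptide looks exposed too.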